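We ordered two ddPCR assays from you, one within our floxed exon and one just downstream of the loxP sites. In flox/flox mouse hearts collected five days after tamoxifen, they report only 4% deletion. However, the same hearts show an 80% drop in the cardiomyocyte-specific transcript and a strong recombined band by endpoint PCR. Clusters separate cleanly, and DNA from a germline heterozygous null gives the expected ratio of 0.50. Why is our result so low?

Most likely, the exon assay is still counting the excised DNA. Cre releases it as a circle, which can persist in non-dividing cardiomyocytes. Your germline control has no circles, so it reads correctly.

Non-myocyte DNA also dilutes the result, but that alone should leave roughly 25 to 40% deletion.

Rerun the same DNA with an assay spanning the recombined chromosomal loxP junction, normalised to your downstream assay. The heterozygous null should read 0.50 if it carries the same junction. To confirm circles, run PCR with outward-facing primers inside the floxed segment, using uninduced heart as the negative control.

Restriction digestion alone won't help, since linearised circles still amplify, and waiting longer may not clear them. Meanwhile, the transcript drop is your better estimate of cardiomyocyte knockout.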